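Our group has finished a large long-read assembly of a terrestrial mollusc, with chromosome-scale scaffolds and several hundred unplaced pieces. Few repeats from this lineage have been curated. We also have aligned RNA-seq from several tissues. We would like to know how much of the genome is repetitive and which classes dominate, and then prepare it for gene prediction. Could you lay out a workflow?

Plan on two searches. Library discovery is aimed at interspersed elements, and RepeatMasker's own tandem detection at short units. Long satellite arrays can evade both, so steps 2 to 5 may change your answer most.

1. Run RepeatModeler with LTR discovery enabled, add any curated Dfam families for your clade, and run RepeatMasker with the combined library.

2. Hardmask the interspersed hits in a working copy so that they are not counted twice.

3. Search that copy with standalone Tandem Repeats Finder, in parallel by scaffold, starting with `2 7 7 80 10 50 500 -d -h -l 10`. On one chromosome, raise the maximum period from 500 to 2000. Adopt the change if it covers appreciably more sequence.

4. Convert hits to BED by subtracting one from each start, and merge overlaps, because arrays are often reported at multiple periods. Divide the length of their union with all RepeatMasker intervals by assembly length. List the additional tandem bases separately.

5. Run `bedtools maskfasta -soft -fi original.fa -bed union.bed -fo softmasked.fa`, and predict genes on that output.

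6. Obtain a second classification from HiTE, which favors intact elements, and give each class as a range. Similar interspersed totals can conceal quite different class shares. Mark best-guess TEclass labels for unknown families as provisional.

7. Look for remaining periodicity in unmasked sequence with self dot plots. Plot tandem and interspersed density separately along chromosomes, watching for arrays that can exceed 100 kb, especially near the ends.

8. Summarize unplaced scaffolds apart, as they may be mostly repeats. Long ones with almost none may be bacterial, so check their taxonomy before counting them in the denominator.

9. Confirm that the added mask largely spares coding exons supported by your RNA-seq.

The tandem search may add tens of percentage points or almost nothing. There is too little evidence for a correction factor, and the effect on gene prediction accuracy is unmeasured.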